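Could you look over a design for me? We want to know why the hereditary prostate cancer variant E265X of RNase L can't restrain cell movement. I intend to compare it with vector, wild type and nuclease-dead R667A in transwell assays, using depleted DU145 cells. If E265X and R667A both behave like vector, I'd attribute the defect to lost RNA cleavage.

Expect both to fail, but that won't identify the cause. Y312A, an activator-contact mutant that also appears inactive, does restrain migration. It is a lone example, so put it in your transwells and see. Measure every construct's abundance and cleavage activity in those DU145 cells. Then, in knockout cells, try residues 1–335, which lack the nuclease domain but keep the ankyrin repeats whole. Their effect on migration is still unknown. If that fragment rescues, and Y312A rescues without detectable cutting, look beyond lost cleavage to explain E265X. Otherwise, present your explanation as a hypothesis.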